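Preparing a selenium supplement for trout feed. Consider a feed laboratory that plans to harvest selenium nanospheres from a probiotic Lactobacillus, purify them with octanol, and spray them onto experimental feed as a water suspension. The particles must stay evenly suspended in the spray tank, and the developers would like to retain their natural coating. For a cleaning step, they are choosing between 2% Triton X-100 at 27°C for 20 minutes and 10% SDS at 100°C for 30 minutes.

Retaining the coating and keeping particles apart are separate goals, and each needs its own measurement. Triton looks the natural choice because it usually removes little protein or carbohydrate, although either detergent can remove lipid. It can nevertheless leave more aggregates than boiling SDS, and settling aggregates make spraying uneven.

SDS offers no guarantee. Diameter may hold, or climb stepwise as coating is lost until it is about half again as large. Laboratories obtain conflicting results even with the same strain, and the cause is unknown, so test the actual product.

Begin with the comparison that decides the matter. Reserve an untreated portion, and process three others with water alone, Triton or SDS. Collect each at 16,000 g for 20 minutes, wash twice with water and resuspend in the same way. Measure diameter, polydispersity and zeta potential by light scattering in water. All three are needed, since SDS usually weakens the negative charge even when size is preserved. Confirm aggregates over several electron microscopy fields.

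Next, assay the coating with 0.3–0.6 mg of particles per sample. Determine carbohydrate directly with phenol-sulfuric acid at 490 nm, matching each sample's background by adding chemically made selenium nanoparticles to the sugar standards. For protein, spot particles on paper, rinse in methanol, stain with Coomassie, destain, and read the eluted dye at 595 nm against albumin. Extract lipid into 2:1 chloroform:methanol and use sulfo-phospho-vanillin at 540 nm against oleic acid, which underestimates the total by missing saturated fatty acids. Divide each amount by dry particle mass.

Interpret the water-only portion first. If it has grown, try altering the pelleting and resuspension, then repeat the comparison. Modify or reject any detergent that further worsens size, polydispersity or charge. A laboratory unable to make these measurements should omit both detergents. Otherwise, take forward a wash that preserves dispersion and leaves the coating the formulation requires.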